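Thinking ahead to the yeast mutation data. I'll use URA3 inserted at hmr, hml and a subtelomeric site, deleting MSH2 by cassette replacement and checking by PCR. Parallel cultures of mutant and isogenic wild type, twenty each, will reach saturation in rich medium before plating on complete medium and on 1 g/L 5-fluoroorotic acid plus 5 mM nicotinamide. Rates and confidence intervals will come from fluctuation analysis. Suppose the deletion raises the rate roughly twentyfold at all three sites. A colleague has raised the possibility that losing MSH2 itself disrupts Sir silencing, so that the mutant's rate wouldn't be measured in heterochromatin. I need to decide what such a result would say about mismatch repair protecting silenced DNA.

Let's start with what standard 5-fluoroorotic acid selection assumes. It was developed for expressed URA3, where nonmutant cells die. Our reporters are silenced, so nonmutants could survive, but nicotinamide restores the needed expression by inhibiting Sir2. Because we add it only at plating, the mutations accumulated during culture arise with silencing in place. A little residual growth on the plates could add mutants in both strains, but is unlikely to create a twentyfold difference between them.

Could deleting MSH2 open the chromatin? Msh2 is a mismatch recognition protein, and it isn't a core component of Sir silencing. For our mutant rate to represent active chromatin, silencing would have to fail in a substantial share of cells at all three sites, including the robustly silenced mating-type loci. Opening the chromatin would also have to be strongly mutagenic to explain the increase by itself. Neither is likely, whereas twentyfold is an ordinary consequence of losing mismatch repair. If we want reassurance, we can spot both strains on 5-fluoroorotic acid without nicotinamide and on medium lacking uracil, where widespread derepression would be obvious.

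We should therefore take the result as good evidence that Msh2-dependent mismatch repair protects silenced DNA at all three sites, preventing roughly 95% of the reporter-inactivating mutations that would otherwise arise. It would not tell us whether repair is more or less efficient there than in active chromatin, which would require the same comparison with an active URA3 reporter.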